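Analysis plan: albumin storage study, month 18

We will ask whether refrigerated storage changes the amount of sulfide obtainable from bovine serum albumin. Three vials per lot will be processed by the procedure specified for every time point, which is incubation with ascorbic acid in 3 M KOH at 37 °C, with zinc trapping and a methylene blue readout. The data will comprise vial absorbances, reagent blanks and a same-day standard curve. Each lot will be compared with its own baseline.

Ascorbate is a concern when albumin is heated in dilute alkali: at 0.45 M in 0.2 M NaOH at 80 °C, it greatly reduces the sulfide recovered. Our incubation uses 3 M KOH at 37 °C. Under those conditions, albumin gives about the same yield with ascorbic acid as with formic acid in its place. There is therefore no ascorbate penalty to correct, and a new recipe would confound storage time with a change of procedure.

We will hold reagent amounts, incubation time and order of addition constant. After subtracting the mean reagent blank, we will convert each absorbance to sulfide using that day's curve and divide by the mass of albumin assayed. The vial will be the unit of replication. For each lot, we will report the mean change from baseline with a 95% confidence interval.

The outcome will be called alkali-labile sulfur, since it may include sulfur from ordinary disulfides. Month 18 will be run with ascorbic acid, exactly as specified.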